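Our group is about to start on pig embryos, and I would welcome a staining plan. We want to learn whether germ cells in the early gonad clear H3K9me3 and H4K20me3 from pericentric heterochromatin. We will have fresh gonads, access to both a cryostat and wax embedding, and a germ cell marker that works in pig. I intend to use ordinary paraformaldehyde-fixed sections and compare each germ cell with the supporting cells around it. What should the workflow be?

Above all, post-fix some sections on the slide for 30 minutes at 37 °C, and compare them with neighbours given 10 minutes at room temperature. In day 11.5 mouse germ cells, routine preparation makes both marks look erased when they are only reduced, and the longer, warmer step preserves them. Somatic cells stain normally throughout, so they give no warning. Whether pig behaves this way is not established, and the comparison is how you check.

Begin by setting aside fresh tissue for spreads and fixing the rest. Three hours in ice-cold 4% paraformaldehyde works for those mouse samples, but confirm that it suits yours. Cut cryosections for H3K9me3, since paraffin is reportedly unreliable for it. You can use paraffin for H4K20me3 with heat retrieval in citrate, though in mouse retrieval alone does not prevent the false loss.

Remove the embedding medium and apply the two post-fixes, keeping the longer time and the warmth together. Co-stain with your germ cell marker and DAPI, and image each pair with identical settings. If pericentric signal shows only in the longer-fixed section, the blank in its neighbour was an artefact.

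Then dissociate the fresh tissue and let the cells dry gradually on slides covered with fixative containing Triton X-100. Stain these spreads and compare mean intensities over the DAPI-dense regions of germ and somatic nuclei, after checking that those regions correspond to pericentric chromatin in pig. Do this even if both sections are blank, because extra fixation does not rescue everything. In some mouse germ cells, HP1α stays undetectable after it, yet shows in spreads. Do not read faint DAPI foci as loss either.

If neither preparation shows a mark and somatic cells stain well, call loss likely, though staining cannot prove it. If either shows it, report it as present, and as reduced only if your intensities say so.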